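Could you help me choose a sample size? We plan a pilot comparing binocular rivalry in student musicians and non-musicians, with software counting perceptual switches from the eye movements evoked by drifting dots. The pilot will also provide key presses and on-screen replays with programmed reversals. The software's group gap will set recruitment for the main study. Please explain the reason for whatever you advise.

Check that gap first. At least one such detector overcounts slow switchers and undercounts fast ones despite correlating strongly with reference counts. Why is unsettled, though steady false detections plus a fixed fraction of misses could explain it.

For each group, plot detected rates against key presses and against replay reversals, spanning slow to fast. If points follow the identity line, plan normally. If both groups share one flattened line against each reference, recruit knowing the gap is probably underestimated. Unequal or unknown errors could bias it either way, so in that case confirm it independently before fixing numbers.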